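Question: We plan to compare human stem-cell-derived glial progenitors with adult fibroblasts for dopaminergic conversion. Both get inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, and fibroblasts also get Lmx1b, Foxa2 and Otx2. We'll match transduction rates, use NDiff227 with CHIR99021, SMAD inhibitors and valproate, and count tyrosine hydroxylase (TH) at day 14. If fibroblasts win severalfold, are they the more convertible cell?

Best answer: Most readers will suspect unequal vector uptake, but matching transduction rates deals with that.

I would question giving two unlike candidates a single setting. Whichever has its optimum nearer that setting gets a head start, and the score partly measures that luck. Gait researchers meet this when they fit one time window to curves of how fast strides diverge. The window overruns the rise of one signal while catching only part of another's.

Your window is the medium. It suits neither cell best, but it costs glial progenitors far more, so you would mistake a medium preference for a large difference in convertibility. Perhaps glia need less chemical help because they are developmentally nearer to neurons, though that is untested.

Give each starting cell its own medium, keeping doxycycline throughout. Move the glia on day 3 to B27/Neurobasal with growth factors and no CHIR99021, SMAD inhibitors or valproate. Expect roughly twelvefold higher TH efficiency. Give the fibroblasts 1:1 DMEM/F12:Neurobasal with N2, retaining CHIR99021 and the SMAD inhibitors but dropping valproate. Both may then approach 20%, the glia by day 14 and the fibroblasts by day 21, so add a day 21 count, although the evidence is thin. Compare those two conditions across independent batches, counting TH cells per well and as a fraction of TAU-positive neurons.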